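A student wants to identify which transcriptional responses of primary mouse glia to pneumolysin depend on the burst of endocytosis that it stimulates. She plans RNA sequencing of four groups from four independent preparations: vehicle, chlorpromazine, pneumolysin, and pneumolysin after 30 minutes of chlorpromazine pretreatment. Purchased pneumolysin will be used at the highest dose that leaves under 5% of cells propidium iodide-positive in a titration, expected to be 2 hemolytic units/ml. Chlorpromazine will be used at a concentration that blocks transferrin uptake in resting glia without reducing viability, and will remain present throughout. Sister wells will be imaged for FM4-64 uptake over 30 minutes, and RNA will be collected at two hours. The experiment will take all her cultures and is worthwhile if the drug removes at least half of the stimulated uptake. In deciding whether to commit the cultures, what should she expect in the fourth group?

Transferrin uptake in resting glia reports on clathrin-mediated endocytosis, so the student's calibration shows that chlorpromazine blocks that route. Pneumolysin, however, makes pores in cholesterol-rich membrane, and the resulting ion fluxes provoke repair and membrane retrieval that can proceed without clathrin. FM4-64 follows internalized membrane by any route. A dose that abolishes transferrin uptake could therefore leave most of the stimulated dye uptake intact.

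Could chlorpromazine block the burst anyway? It might, because it also inserts into membranes, antagonizes calmodulin and interferes with acid sphingomyelinase. Yet these same actions could hamper pore repair, which exposes a second problem. The toxin dose is chosen in cells with repair intact, and the drug dose in cells with no pores. Only the fourth group faces both, and neither titration shows that it will stay below 5% propidium iodide-positive cells.

Consider what extra leakage would do to the readouts. FM4-64 could enter damaged cells and stain internal membranes, mimicking endocytosis. Meanwhile, greater calcium entry and potassium loss could induce stress genes, while dying cells could fail to mount their usual response. The sequencing would then show an interaction between drug and toxin that is easily misread as dependence on endocytosis. The chlorpromazine-only group cannot correct for an effect that requires pores.

Other worries are smaller. The drug remains present, so recovery after washout is excluded. Two hours is reasonable for early transcription, and four independent preparations allow each treatment to be compared within a preparation. The sister wells are useful too, but they would reveal a failed block only after the cultures had been spent.

She should therefore expect the fourth group to retain more than half of the stimulated uptake, possibly with more injury than toxin alone causes. That is the likelier outcome rather than a certainty, since the route used in these glia has not been established by her controls. She should hold back the full experiment and use a few wells to test the four conditions, measuring FM4-64 uptake in cells that exclude propidium iodide and following permeability to two hours. The remaining cultures are worth committing only if the drug halves the toxin-induced increase over its matching baseline without adding damage.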